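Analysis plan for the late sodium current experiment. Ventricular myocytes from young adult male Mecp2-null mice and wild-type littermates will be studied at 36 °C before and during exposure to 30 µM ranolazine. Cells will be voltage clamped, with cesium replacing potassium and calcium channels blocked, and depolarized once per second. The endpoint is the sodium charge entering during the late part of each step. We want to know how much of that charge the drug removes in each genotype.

Ranolazine would be the wrong choice if the aim were to shorten these cells' action potentials. At 30 µM it lengthens them, despite inhibiting late current, and that aim would call for 10 µM eleclazine. Here, however, the amplifier sets the voltage and the solutions isolate sodium current, so action potential duration never enters the endpoint. We will therefore use ranolazine as planned, integrate late current over the same window before and during exposure, and report the charge removed and the percentage inhibition for each genotype.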